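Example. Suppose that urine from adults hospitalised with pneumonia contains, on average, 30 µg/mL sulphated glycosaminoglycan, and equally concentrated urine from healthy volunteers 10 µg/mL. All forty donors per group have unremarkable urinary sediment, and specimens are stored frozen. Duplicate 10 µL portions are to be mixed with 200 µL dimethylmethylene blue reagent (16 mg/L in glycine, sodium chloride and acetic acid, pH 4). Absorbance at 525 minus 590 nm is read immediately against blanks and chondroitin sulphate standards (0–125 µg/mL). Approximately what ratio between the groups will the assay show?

Dimethylmethylene blue is a cationic dye whose absorbance rises at 525 nm and falls at 590 nm when it binds sulphated glycosaminoglycans. The portions contain 0.3 µg and 0.1 µg on average, both well within the standards, which extend to 1.25 µg per well.

DNA is also a polyanion and can bind the dye at pH 4, so we should ask whether there is enough to matter. To pull the ratio from 3 down to 2.5, it would have to add the equivalent of about 3 µg/mL of glycosaminoglycan to both groups. Urine with unremarkable sediment contains few cells to release DNA, even after freezing and thawing, and typically holds roughly a few to a few hundred nanograms per millilitre. Even a generous 0.5 µg/mL, present only in patients and responding as strongly as the standard, would move the ratio just to 3.05.

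The groups will read close to 30 and 10 µg/mL, giving **a pneumonia-to-healthy ratio of about 3 to 1**.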